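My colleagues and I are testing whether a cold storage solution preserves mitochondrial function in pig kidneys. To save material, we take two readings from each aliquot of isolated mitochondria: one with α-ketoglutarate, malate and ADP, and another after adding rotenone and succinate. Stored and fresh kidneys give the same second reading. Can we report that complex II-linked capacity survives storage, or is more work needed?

Reporting preserved capacity now could mistake shared inhibition for healthy mitochondria. Leftover α-ketoglutarate can restrain succinate oxidation despite rotenone, probably through oxaloacetate, a complex II inhibitor that glutamate removes. The evidence comes from brain, so check it in kidney.

Run parallel aliquots, replacing α-ketoglutarate in one with 10 mM glutamate. Give both 2 mM malate, 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and then 10 mM succinate. A lower plateau with α-ketoglutarate indicates suppression. Base your comparison of stored and fresh kidneys on the glutamate aliquots.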